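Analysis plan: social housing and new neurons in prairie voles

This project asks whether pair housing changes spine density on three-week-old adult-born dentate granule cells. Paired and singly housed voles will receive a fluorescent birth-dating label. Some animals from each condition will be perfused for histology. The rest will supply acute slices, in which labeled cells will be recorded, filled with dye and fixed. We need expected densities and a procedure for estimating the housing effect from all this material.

Estimate the housing effect as a ratio within each preparation, and never pool filled and perfused densities. In mice, immature granule cells can show only a little over half as many spines after patching and filling, despite excellent labeling. A similar drop in voles would let any imbalance between preparations masquerade as a housing effect. We will not assume the spine gains seen in CA1 slices, which involve unpatched neurons of a different type. Newly formed spines may retract during handling, although this is unproven.

First, we will establish a perfusion-fixed vole baseline at the same cell age and in the same dendritic layer as the recordings.

Second, we will provisionally budget for filled density equal to baseline × 0.56. This mouse factor rests on sparse evidence from slices cut in ice-cold choline solution. Its sampling uncertainty spans roughly 0.4 to 0.75, and another species or protocol may fall outside that range.

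Third, a pilot will replace it with mean filled density divided by mean perfused density. Time since slicing, filling duration and fixation will be standardized throughout.

Fourth, we will count spines on labeled, unpatched neighbors. A deficit against perfused tissue will implicate slicing or fixation, and an additional deficit in recorded cells will implicate patching or filling.

Fifth, we will check whether the paired-to-single ratio agrees between preparations. A proportional loss preserves that ratio while shrinking the absolute difference, so power for the slice cohort will be calculated from the smaller difference.

Sixth, we will assess detection using the same marker at comparable brightness in both housing groups. Faint labeling can lower counts independently, whereas low counts in bright cells suggest a preparation effect.

We will not extend the factor to mature neurons, other cell types, unpatched cells or cells injected after fixation.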